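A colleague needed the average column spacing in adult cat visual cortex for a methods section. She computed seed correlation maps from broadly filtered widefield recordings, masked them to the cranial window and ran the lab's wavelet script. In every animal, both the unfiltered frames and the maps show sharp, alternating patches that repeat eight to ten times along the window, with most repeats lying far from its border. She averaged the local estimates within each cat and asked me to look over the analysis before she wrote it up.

A wavelet search returns a best wavelength whether or not anything repeats. When correlation is broad and featureless, the masked map becomes a plateau whose edges can yield a believable spacing. Such an estimate has to be tested against a uniform map passed through the same mask.

Her maps, however, contain many obvious cycles well inside the window, visible even before filtering. The fit has real periodicity to follow, so that control would add little. I told her to report the mean spacing and its variation across cats as planned.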